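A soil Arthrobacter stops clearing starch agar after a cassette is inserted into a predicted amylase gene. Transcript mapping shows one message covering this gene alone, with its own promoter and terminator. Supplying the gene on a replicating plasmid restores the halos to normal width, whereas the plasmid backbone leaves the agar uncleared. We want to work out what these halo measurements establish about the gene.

Begin with the routes by which an insertion can remove a halo. It destroys the product of the gene it enters, and it may also cut off later genes on the same message. The possible losses are therefore the target gene plus any cotranscribed genes downstream.

Next, list what the plasmid can return. It supplies the target directly. Through shared sequence, it might also recombine at the locus and restart downstream transcription, which the bare backbone cannot do. When both routes exist, rescue cannot distinguish them, however many transformants agree. One must then measure downstream expression and examine the locus in the rescued cells.

Now substitute the map for this organism. The message contains one gene, so the set of cotranscribed downstream genes is empty. Both lists reduce to the predicted amylase. Even if recombination repaired the chromosome, it would restore that same gene.

The usual inference therefore holds. Compare halo widths for the gene-bearing plasmid and the backbone, and conclude that loss of this gene caused the failure to clear starch.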